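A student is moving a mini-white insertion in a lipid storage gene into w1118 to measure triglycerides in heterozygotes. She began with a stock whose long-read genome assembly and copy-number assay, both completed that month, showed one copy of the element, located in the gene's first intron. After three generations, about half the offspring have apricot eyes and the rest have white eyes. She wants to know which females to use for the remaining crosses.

The selection rule follows from where the pigment comes from. In a white background, a fly has coloured eyes if it inherits any expressed copy of mini-white.

If a chromosome carries two insertions with recombination fraction r, a heterozygous mother passes on each one alone in r/2 of her eggs. Colour then stops identifying the allele. The intended insertion may be the paler one, and both may be homozygous lethal, so each shade would need its own line and a PCR across the insertion junction.

That problem requires a second copy. Here, both the assembly and the copy-number assay show a single element at the intended site, so there is nothing to separate from it. A heterozygous mother passes the element to half her offspring, and those are the pigmented ones, as the student sees.

She should therefore continue in the ordinary way. She can collect any pigmented virgins, pool them, and mate them to w1118 males for the remaining generations. Separate lines for each shade would add nothing. She can then compare triglycerides in carriers and white-eyed siblings of the same age and sex.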